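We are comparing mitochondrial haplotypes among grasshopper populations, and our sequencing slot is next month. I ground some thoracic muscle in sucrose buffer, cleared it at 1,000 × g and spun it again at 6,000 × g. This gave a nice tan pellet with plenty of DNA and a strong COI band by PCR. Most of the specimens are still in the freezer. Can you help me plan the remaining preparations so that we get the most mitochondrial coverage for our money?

Calling that pellet enriched could mean paying for libraries that are no better than total DNA. Unfractionated muscle also gives a strong COI band, and a generous DNA yield may be mostly nuclear. Nuclear material can remain suspended at 1,000 × g and settle in the very pellet you kept. In moth thorax, that fraction offers no enrichment and may even be depleted, although the depletion is uncertain. Whether grasshoppers match moths needs checking.

Treat your second spin as a cleanup, and harvest from its supernatant.

Start with a specimen you can spare. Homogenize its thoracic muscle with a Dounce in 1 mL of chilled buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, ph 7.8), and put a little aside as the reference. Centrifuge for 10 minutes at 4 °C at each stage. After clearing at 1,000 × g, split the liquid and spin the portions at 2,000, 4,000, 6,000 or 8,000 × g. Draw off each supernatant without touching the sediment, and spin it at 13,000 × g.

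Next, extract the reference and both pellets from every portion. Replace your endpoint PCR with qPCR for COI and a single-copy nuclear gene, since their ratio is what governs sequencing cost. Subtract the COI Ct from the nuclear Ct to get ΔCt. The fold enrichment is E = 2^(ΔCt of pellet − ΔCt of reference). Pick the cleanup force that gives the best final enrichment while still meeting your library kit's input requirement. Watch the yield at 8,000 × g, where mitochondria may be lost along with the nuclear material.

Finally, process the other specimens individually at that force and sequence their 13,000 × g pellets. If total DNA gives a mitochondrial read fraction p, anticipate roughly Ep/(1 − p + Ep). Check this with a shallow run that includes an unfractionated library before you fix the pool size.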